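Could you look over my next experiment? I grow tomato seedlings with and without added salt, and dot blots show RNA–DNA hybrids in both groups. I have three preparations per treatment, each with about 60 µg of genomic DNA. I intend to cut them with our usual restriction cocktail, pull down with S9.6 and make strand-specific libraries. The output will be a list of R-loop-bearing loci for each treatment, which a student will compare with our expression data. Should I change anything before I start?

Keep your restriction cocktail. It causes trouble when you need to know where an R-loop begins and ends, because the antibody brings down the whole fragment and most peak edges land on restriction sites. For that question, I would use mung bean nuclease, 5 U per 100 µl overnight at 37 °C, which cuts the junctions and largely spares the hybrid. You want a list of loci and have plenty of DNA, so broad peaks will serve.

1. Digest all six preparations under the same conditions, and confirm digestion on a gel.
2. Purify with phenol-chloroform and reserve some input DNA.
3. Treat a portion of each sample with RNase H as a negative control.
4. Sonicate to about 250 bp, immunoprecipitate with S9.6 and prepare single-stranded DNA libraries.
5. Call peaks on each strand, keeping those that recur across replicates and vanish after RNase H.

Give your student those loci, with a note that the coordinates describe enriched fragments containing R-loops. The expression comparison can then go ahead as planned.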